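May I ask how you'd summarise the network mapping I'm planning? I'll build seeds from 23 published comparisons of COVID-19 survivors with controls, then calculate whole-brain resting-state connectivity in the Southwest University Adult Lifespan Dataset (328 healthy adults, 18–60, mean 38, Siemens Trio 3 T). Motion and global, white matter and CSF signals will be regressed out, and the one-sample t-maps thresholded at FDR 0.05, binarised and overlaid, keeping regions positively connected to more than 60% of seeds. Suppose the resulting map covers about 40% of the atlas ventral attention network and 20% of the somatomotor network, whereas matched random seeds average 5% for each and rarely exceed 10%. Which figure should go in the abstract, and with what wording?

What does this map respond to? I see it as measuring which regions fluctuate with the published locations in healthy brains. The percentages therefore describe atlas coverage, with COVID-19 entering only through the choice of seeds.

If those locations had no shared network, I'd still expect some overlap, because seeds sample the same connectome and can converge on its hubs. The matched random seeds measure that background under the same regression and thresholds. It would need to approach 20–40% to explain the findings, yet it averages 5% and rarely exceeds 10%. Both results clear it.

Could the reference sample supply the pattern? Its age range, population and scanner may shift boundaries and exact percentages, but these large networks are stable across healthy adult samples, and the random seeds share the same dataset. It would take a selective fourfold inflation to lift ventral attention coverage from the top of the usual null range to 40%, which seems unlikely.

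I also consider that the insula and cingulate appear in imaging findings across many conditions. Another illness might therefore produce a similar map. That would matter for a claim of specificity to COVID-19, but it leaves the localisation intact.

I'd lead with 40%, include 20% as the secondary finding, and put the random baseline beside them: “Brain alterations reported in 23 comparisons of COVID-19 survivors with controls mapped, using connectivity from 328 healthy adults, to a common network covering approximately 40% of the ventral attention network and 20% of the somatomotor network, versus an average of 5% each for matched random seeds.” I'd add the empirical P values from the randomisations and, if space permits, define the map as regions positively connected to more than 60% of seeds.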